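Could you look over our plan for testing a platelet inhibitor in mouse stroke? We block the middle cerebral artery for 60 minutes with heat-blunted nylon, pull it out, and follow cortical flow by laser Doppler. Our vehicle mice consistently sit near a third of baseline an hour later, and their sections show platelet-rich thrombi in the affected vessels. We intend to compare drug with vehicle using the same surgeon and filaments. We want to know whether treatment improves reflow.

Go ahead with the preparation you have. The concern with plain nylon is that it obstructs mainly mechanically, so pulling it out can restore most of the flow and leave an antiplatelet drug little to improve. When that happens, coating the filament with fibrillar collagen can create a lasting deficit. Your controls, however, reliably stay near a third of baseline and have platelet-rich thrombi. You already have both room for improvement and the drug's target, so coating is unnecessary.

Size the groups from the variance in your vehicle animals, randomize treatment, and keep the surgeon blinded. Calculate flow as 100 × signal / preocclusion baseline, and require a drop below 20% during occlusion. Withdraw at 60 minutes and compare the groups over the following hour. Exclude failed occlusions and perforations, but keep animals whose only problem is poor reflow, since that is what you are measuring.

At 48 hours, check whether any gain in flow comes with smaller swelling-corrected infarcts and better neurological scores.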